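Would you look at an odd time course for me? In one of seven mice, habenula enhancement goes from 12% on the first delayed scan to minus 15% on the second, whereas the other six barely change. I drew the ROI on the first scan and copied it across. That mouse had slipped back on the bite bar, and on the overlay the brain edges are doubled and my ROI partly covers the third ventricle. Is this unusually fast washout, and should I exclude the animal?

This is almost certainly a motion artefact, and I wouldn't exclude the mouse yet. The doubled edges show that the scans are misaligned, and your copied ROI now includes CSF, which is dark on T1-weighted images. The habenula is so small that a shift of a voxel or two can do this. Washout would also only bring the signal back towards baseline, not 15% below it.

Register both delayed scans to that mouse's baseline with a rigid, six-parameter transform in ANTs, FLIRT or SPM. Use a brain mask so the jaw and neck don't drive the fit. Check the ventricle edges on the overlay, then transform the ROI into each scan's native space with nearest-neighbour interpolation, which avoids blurring CSF into the image. For a quick check first, redraw the ROI on the second scan using anatomical landmarks. I'd expect the value to move back towards 12%.

If it stays low, look at nearby thalamus and cortex. If they have dropped too, the mouse probably slid into a less sensitive part of the coil, or the gain or image scaling changed. Check those settings, apply N4 bias correction and normalise to nearby tissue that shouldn't enhance. Any reference ROI you copied across will need realigning as well.

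Also view the second scan on its own. If it is sharp, the mouse moved between scans and the data should be recoverable. Ghosting or doubled edges within that image mean it moved during acquisition, which registration won't fix. In that case, or if the slices are too thick to separate habenula from ventricle, drop just that time point. Apply the same processing and quality criteria to all seven, and report the result with and without it.

Next time, check that the incisors are hooked over the bar and the ear bars are snug, and run a quick localiser before each scan so you can catch a slip while it's still fixable.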